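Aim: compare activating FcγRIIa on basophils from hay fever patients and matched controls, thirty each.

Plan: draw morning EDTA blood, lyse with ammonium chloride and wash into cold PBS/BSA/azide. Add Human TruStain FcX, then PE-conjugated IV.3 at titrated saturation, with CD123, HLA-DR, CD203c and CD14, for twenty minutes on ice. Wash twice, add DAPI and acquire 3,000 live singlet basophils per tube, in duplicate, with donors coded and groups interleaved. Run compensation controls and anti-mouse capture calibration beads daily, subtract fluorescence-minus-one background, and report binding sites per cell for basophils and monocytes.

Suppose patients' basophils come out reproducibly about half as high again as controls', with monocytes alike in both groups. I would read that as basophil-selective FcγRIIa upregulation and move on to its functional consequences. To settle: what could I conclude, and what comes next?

Before interpreting the difference, I need to ask what IV.3 is binding on a basophil. Its reputation for FcγRIIa selectivity rests largely on cells such as platelets and monocytes, where that receptor dominates. Basophils have the opposite balance, with little FcγRIIa and abundant inhibitory FcγRIIb, whose extracellular region is very similar. IV.3 strongly prefers IIa, but at saturating concentrations even weak binding to IIb could supply much of a small signal, although findings on such cross-binding vary from lab to lab. Patients could therefore stain more brightly because they have more inhibitory receptor, which would reverse the functional story.

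Would the controls reveal that? Unchanged monocytes would not, because their plentiful IIa would swamp any IIb contribution. Fluorescence-minus-one subtraction removes background fluorescence, and the beads convert brightness into bound antibody, but neither identifies the target. The Fc block reduces binding through the antibody's tail without guaranteeing the specificity of its antigen-binding arms.

I also considered adherent platelets, which carry IIa and can pass a singlet gate. EDTA and washing reduce that attachment, making it a less likely explanation, though not an impossible one. Cold staining and azide limit receptor internalization, the panel separates basophils from plasmacytoid dendritic cells, and 3,000 events are ample. Interleaving makes instrument drift an unconvincing cause.

I would conclude only that patients' basophils bind more IV.3, with a real risk that this does not represent FcγRIIa upregulation. Before functional work, I would add one specificity experiment in donors from both groups, repeating the stain with and without an unlabelled, Fc-silenced, IIb-selective blocker such as 2B6. It should be used at a dose that covers basophil IIb while sparing monocyte IV.3 staining. If the excess disappears, IIb is the likely explanation, whereas persistence would support IIa and justify testing function. I am confident the present design cannot distinguish these possibilities, but unsure which one will prove correct.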